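Things that scientists call dead often have enough activity left to do the job. A supposedly dead version of the enzyme RIOK1 still helps ribosomes mature, suggesting that its chemistry is dispensable. Yet it probably splits a single molecule of ATP, which routine assays can miss and which could be all that one ribosome needs. Until the remainder is measured, success cannot show independence.

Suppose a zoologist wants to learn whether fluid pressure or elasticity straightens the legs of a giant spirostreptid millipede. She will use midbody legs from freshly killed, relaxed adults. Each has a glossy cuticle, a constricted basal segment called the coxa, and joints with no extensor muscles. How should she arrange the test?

Pulling off a leg looks like a way to kill its hydraulics, but that zero is as unverified as the enzyme's. The coxa appears to hold blood in, so the experimenter's own bend probably supplies the pressure for one rebound. She would see a brisk movement and wrongly credit elastic tissue.

Because a detached leg may still be hydraulic, she should open it in stages, filming similar bends in saline. First comes the whole leg, then the leg without its coxa, then one joint with both neighbouring segments cut halfway along. On the slender evidence available, she can expect extension in about a fifth of a second, then several seconds, then none. A stone centipede's springy joint stays fast even in isolation. If her millipede's fails, she should report probable local hydraulics and, since cutting also injures tissue, confirm it by measuring joint torque at controlled pressures.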